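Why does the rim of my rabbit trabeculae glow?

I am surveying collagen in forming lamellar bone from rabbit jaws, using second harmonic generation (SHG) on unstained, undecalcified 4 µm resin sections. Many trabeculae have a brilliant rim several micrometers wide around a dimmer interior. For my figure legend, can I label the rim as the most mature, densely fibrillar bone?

Best answer: That label would probably rank the regions backwards. In such sections, expect deep unmineralized osteoid to outshine mature bone despite having far fewer fibrils. Its collagen molecules seem already ordered enough for SHG, while mineral may weaken the signal from bone. That explanation is unproven and evidence across species is thin, so check your rabbits. Collect a backscattered electron image of the very same section and align it to the SHG using osteocyte lacunae. Label the mineralized interior as bone, and a bright, mineral-poor rim provisionally as deep osteoid.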